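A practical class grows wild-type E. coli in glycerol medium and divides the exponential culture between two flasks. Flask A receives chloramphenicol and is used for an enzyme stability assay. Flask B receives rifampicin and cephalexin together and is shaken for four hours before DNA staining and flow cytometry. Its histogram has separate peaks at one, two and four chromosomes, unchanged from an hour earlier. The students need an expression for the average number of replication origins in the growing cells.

Take the ordinary weighted mean, f(1) + 2·f(2) + 4·f(4), where f(n) is the fraction of cells with n chromosomes.

To derive it, consider a cell holding k origins at treatment. Once every fork finishes, each origin belongs to one complete chromosome. If division is blocked and j further origin firings occur, the cell ends with n = k + j chromosomes. Averaging gives:

Σ n·f(n) = mean k + mean j.

The last term matters when chloramphenicol is used for arrest, because initiation outlasts the rapid halt in translation. Since j cannot be negative, the count is then an upper bound, potentially about a quarter above the rifampicin value. Added rounds finish too, leaving peaks sharp. Findings differ across laboratories, so anyone counting with chloramphenicol should compare both drugs on one culture, each with cephalexin.

The measured cells, however, came from flask B and never met chloramphenicol. Rifampicin justifies the usual approximation that j is zero, although instant arrest is unproven. Cephalexin blocked division, and the stable peaks indicate completion. The students can report their weighted mean without adjustment.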